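Fluorescent RNA probes are supposed to reveal which cells are using a gene. In whole flatworms, though, deep cells can stay dim despite containing the RNA. A clearing solution brightens them, possibly by removing fats and slackening the preserved tissue.

Researchers mapping how chromosomes fold meet something similar. Their DNA-cutting enzyme works in thin tissue slices but falters in thick ones, perhaps because it cannot spread through them. In each case, a weak response may say more about the journey than the destination.

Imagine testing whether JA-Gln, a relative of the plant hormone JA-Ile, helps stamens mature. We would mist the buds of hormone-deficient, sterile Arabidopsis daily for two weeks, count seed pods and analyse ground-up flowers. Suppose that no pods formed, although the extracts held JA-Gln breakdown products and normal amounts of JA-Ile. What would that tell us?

Here too a chemical must travel inward, and will seem useless if it stops short. The anthers, shut inside buds, resemble the worm's deep cells or the middle of the slice. Grinding mixes them with everything around them, so we might write off a compound that they never received.

In fact, the test would leave JA-Gln's activity unknown. Sprayed JA-Ile itself almost never restores fertility, probably for lack of access, although volatile methyl jasmonate does. Include at least six plants given 500 µM JA-Ile, and explore other routes, such as dosing inside buds. Only when JA-Ile dependably produces pods should JA-Gln be judged, using exactly that route.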